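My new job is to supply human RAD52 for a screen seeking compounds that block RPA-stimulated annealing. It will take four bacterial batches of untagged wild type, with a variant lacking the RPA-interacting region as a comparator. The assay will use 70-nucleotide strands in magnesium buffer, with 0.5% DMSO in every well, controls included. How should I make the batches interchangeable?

Solvent effects are the first thing people ask about, but DMSO is constant across the plate. I am less comfortable treating a microgram of a self-assembling protein as a fixed amount of activity. Identical chains can build different structures, and if those work differently, potency depends on the share of each.

RAD52 can come as both open and closed rings. Where they have been separated, the closed ones bind ssDNA about ten times more weakly and get no help from RPA. A batch rich in them would narrow my screening window and could hide real inhibitors. The deletion can favour closure too, so my comparator might differ from wild type in two ways at once. I don't know that my batches will vary, or even be mixed: one lab finds both forms, another only closed rings, and nobody has tested why.

So I'll check every batch. SDS-PAGE, intact mass and CD can't tell the forms apart, and I can't trust gel filtration to resolve them. I'll use Resource S in 25 mM HEPES pH 7.0 with reductant and a 0.2–0.6 M NaCl gradient, identifying peaks by EM class averages. If both forms appear, I'll hold the salt at the first, open peak, near 0.28 M for wild type, for five column volumes. Then I'll gel-filter the pools separately, match the open pools by ring concentration, and rerun stored aliquots before screening.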